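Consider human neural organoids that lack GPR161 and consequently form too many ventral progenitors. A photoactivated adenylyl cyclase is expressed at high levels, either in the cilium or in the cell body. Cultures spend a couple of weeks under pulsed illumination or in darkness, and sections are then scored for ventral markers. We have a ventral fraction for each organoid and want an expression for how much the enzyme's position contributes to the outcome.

Begin with what sets fate. GPR161 normally promotes cAMP signalling, which favours GLI3 repressor formation and restrains Hedgehog targets. Losing it ventralises the tissue, and restoring cAMP pushes fate back. Even forskolin, which raises cAMP globally, does this when given continuously.

A chronically lit cytosolic cyclase is another sustained source, so it too should be expected to dorsalise. Prolonged production may overwhelm compartmentalisation, although that mechanism is untested.

Let V be the mean ventral fraction, and define each construct's response:

D(cilium) = V(cilium, dark) − V(cilium, light)

D(cytosol) = V(cytosol, dark) − V(cytosol, light)

Any effect of light itself, checked in cultures without cyclase, enters both terms. The contrast for position is the construct-by-light interaction, I = D(cilium) − D(cytosol), reported with a confidence interval.

Treating the cytosolic line as inert sets D(cytosol) to zero and credits the whole ciliary response to position. Instead, expect both terms to be positive, so I can be small despite strong rescue. Their relative size is poorly established. Measure both, and claim specificity only at a dose and duration where they demonstrably separate.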